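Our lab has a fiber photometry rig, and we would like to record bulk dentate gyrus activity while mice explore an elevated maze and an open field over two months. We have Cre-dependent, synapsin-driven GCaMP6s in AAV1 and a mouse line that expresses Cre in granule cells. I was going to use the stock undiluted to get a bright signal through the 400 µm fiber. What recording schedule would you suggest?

A photometry trace sums light from many cells, each filled with a calcium-binding protein that can alter its behavior. Granule cells gate excitation entering the hippocampus, and loading them with a slow indicator such as GCaMP6s can give the mouse generalized seizures. Neither Cre restriction nor the synapsin promoter guarantees protection.

Change the sensor before planning the schedule. Choose GCaMP6f, which seldom has this effect, and accept a weaker response to small events. Run a two-month dilution pilot with fibers implanted, and keep the lowest usable dose.

Give pilot mice and GFP controls 24–48 hours of EEG, EMG and video every week from the start. The usual peak is 6–8 weeks after injection, but onset with fibers may be as early as weeks 2–4. That timing is poorly established, so check it in your own animals.

Also search your traces for huge events that build slowly, rise abruptly, plateau and decline. Their absence from brief maze sessions cannot clear a mouse. Report animals with seizures and analyze them separately.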